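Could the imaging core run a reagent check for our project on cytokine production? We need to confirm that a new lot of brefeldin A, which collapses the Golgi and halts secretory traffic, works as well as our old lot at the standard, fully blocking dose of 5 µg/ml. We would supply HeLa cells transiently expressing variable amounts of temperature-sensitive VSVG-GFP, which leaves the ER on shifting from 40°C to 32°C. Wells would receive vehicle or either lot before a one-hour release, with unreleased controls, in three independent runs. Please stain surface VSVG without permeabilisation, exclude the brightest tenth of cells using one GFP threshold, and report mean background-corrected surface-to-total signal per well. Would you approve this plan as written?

Let's see first whether the assay has room to show a failure. Once released at 32°C, VSVG reaches the Golgi in roughly fifteen minutes and is substantially on the surface by an hour, while brefeldin A acts within minutes. With drug added before release, the block wins that race easily. Vehicle wells should be bright, blocked wells should resemble unreleased ones, and a lot letting through a fifth of normal traffic should sit visibly between them.

What gives me pause is saturation. From what I know of HeLa cells, 5 µg/ml is something like tenfold above the dose needed to stop traffic, so a half-strength lot would probably pass. That would matter if you were asking about equal potency. But you are asking whether it works at the dose you use, and a lot that blocks completely there has met that requirement. A titration would answer a different question.

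Could variable expression distort things? Surface signal scales roughly with the amount of protein made, so dividing by total GFP removes most of that variation. Very bright cells may overload ER retention or saturate the detector, and those are the ones you exclude. I would worry if the drug moved cells across the threshold, but an hour is short compared with the time spent accumulating VSVG, and blocking export mostly changes its location. One threshold should therefore select comparable cells in every arm.

Then there is leakage unrelated to the drug, either escape at 40°C or antibody entering damaged cells. Both would appear in the unreleased controls, which already give you the floor. Brefeldin A is also reversible, but your wells receive it for the release, and recovery during a cold stain or after fixation should be negligible. Finally, well means across three independent runs are adequate for a nearly all-or-none contrast.

None of these objections holds up, so I am confident in approving the plan as written. If both lots hold surface signal at the unreleased level while vehicle rises clearly, accept the new lot.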